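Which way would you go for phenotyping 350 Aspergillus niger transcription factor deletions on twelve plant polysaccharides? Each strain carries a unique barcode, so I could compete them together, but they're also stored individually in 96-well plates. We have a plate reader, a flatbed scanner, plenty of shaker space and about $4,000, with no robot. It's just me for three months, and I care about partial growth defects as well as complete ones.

I'd grow them individually on agar and use the scanner. In a pool, enzymes secreted by neighbours would feed the very mutants you want to find.

Make fresh spore stocks and spot about 1,000 spores in 2 µL onto minimal medium with 1% polysaccharide, plus a glucose control. Six mutants and the parent per 12 cm square plate comes to roughly 770 plates per pass, or about three weeks' work. Price the substrates first, and use 0.5% in 24-well plates for expensive ones.

Spend two weeks piloting with the parent and the xlnR, amyR and inuR deletions on xylan, starch and inulin. Include a no-carbon plate, since agar supports some growth, and match any auxotrophic supplements across strains. Incubate at 30°C and scan on days two, three and four, before colonies meet. Measure both area and density in Fiji, because starving colonies can spread widely but thinly. Normalise to the parent, then to each strain's glucose result.

Run two independent passes, then retest the best 30 or so on their relevant substrates in triplicate shake flasks. Use dry weight for soluble substrates and mycelial protein for insoluble ones. The plate reader is best kept for reducing sugar and enzyme assays, as clumps and cloudy media distort optical density.

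Pour a fixed volume per plate, since uneven depth can mimic a partial defect.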